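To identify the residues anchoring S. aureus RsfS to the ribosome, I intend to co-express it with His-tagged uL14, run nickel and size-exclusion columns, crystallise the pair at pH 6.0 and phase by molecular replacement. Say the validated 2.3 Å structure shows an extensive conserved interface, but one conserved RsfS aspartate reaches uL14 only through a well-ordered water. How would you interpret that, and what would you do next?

My first question is whether this isolated pair represents what happens on the ribosome. Without rRNA, uL14 could shift its loops, and a lattice can create convincing contacts. To change the interpretation, though, the main interface would have to be a packing artefact or be substantially rearranged. That seems unlikely: uL14 is a compact, independently folded protein and the established partner of RsfS, the pair would have survived two columns together, and the interface is extensive and conserved. Superposing it on uL14 in a 50S structure would quickly show whether RsfS fits without clashes.

Then I wonder how much weight one water can bear. At 2.3 Å, a well-ordered water is credible, especially with hydrogen bonds of roughly 2.6 to 3.2 Å and a B factor like those of its neighbours. An ion would usually show different distances or coordination, and an aspartate should still be mostly charged at pH 6.0. The bigger uncertainty is energetic. Such bridges can contribute appreciably or hardly at all, and the aspartate might be conserved because it organises RsfS itself. That affects its ranking without undermining the interface.

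I would therefore accept the structure as the likely ribosomal binding interface and describe the aspartate as a water-mediated contact, probably a supporting one, with the buried direct contacts as the leading anchor candidates. Next I would make Asp-to-Ala and Asp-to-Asn variants alongside mutations of two or three direct contacts and a remote surface control. After confirming folding, I would measure binding to S. aureus 50S subunits and inhibition of 70S formation near physiological pH. Weaker binding by a folded variant would show that the aspartate matters, though it would not isolate the water's role, while unchanged affinity would mark it as individually dispensable.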